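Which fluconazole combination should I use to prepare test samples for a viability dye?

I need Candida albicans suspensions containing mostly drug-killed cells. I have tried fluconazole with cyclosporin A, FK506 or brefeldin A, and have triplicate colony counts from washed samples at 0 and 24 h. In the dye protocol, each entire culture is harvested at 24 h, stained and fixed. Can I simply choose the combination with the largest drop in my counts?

Yes, those counts answer your question.

A first-day reading becomes misleading when someone uses it to predict lasting killing. With fluconazole, survivors of an apparently strong combination can multiply over the following days, so partners intended to keep a population down should be compared at 72 h. Your whole culture is harvested and fixed at 24 h. Nothing remains to grow back, and you have measured viability at exactly the time you will use the cells.

For each replicate, calculate log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 24 h), where CFU means colony-forming units. Average the values for each combination and take the largest. If the leaders differ by no more than replicate variation, or both fall below your detection limit, choose whichever is cheaper or easier to handle.

On the day you stain, plate a washed aliquot just beforehand so that the batch has its own reference count. Include untreated cells too, and remember that a cell unable to form a colony does not necessarily have a leaky membrane.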